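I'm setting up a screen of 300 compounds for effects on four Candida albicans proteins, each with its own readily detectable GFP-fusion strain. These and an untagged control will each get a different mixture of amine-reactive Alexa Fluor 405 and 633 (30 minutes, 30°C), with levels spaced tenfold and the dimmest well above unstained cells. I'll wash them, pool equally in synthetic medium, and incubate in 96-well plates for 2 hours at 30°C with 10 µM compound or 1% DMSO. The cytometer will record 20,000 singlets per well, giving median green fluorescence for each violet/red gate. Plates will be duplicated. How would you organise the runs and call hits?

Let's follow the dye first, since cells drifting between gates would mix our readings. It attaches covalently, mostly to the wall, and two hours allows roughly one doubling. Buds build largely new wall, so mothers keep their barcode while daughters fall near unstained, below our dimmest gate. Even twofold dye loss is small against tenfold spacing. We lose perhaps half our events, leaving roughly 2,000 per strain, and a few strays will barely move a median.

What fails to cancel? The untagged strain carries a different barcode, so its green background could differ. However, both dyes are barely excited at 488 nm, and comparing each strain with its own DMSO wells holds the barcode constant. Compound fluorescence won't cancel against DMSO and could be substantial in a few wells, but the untagged cells there will reveal it.

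We can therefore run this as designed, using four plates per replicate, each with up to 80 compounds and 16 scattered vehicle wells, all at 1% DMSO. We stagger dosing to match reading order, and set gates using separately stained strains incubated for two hours, excluding unlabelled daughters. For each well, we subtract the untagged median and calculate each strain's log ratio to its same-plate DMSO value. A reasonable hit exceeds three robust standard deviations and about a 25% change, in the same direction in both duplicates. We flag wells with altered scatter, low counts, raised untagged fluorescence or all four reporters moving together, then confirm hits by dose response in unpooled, unstained strains.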